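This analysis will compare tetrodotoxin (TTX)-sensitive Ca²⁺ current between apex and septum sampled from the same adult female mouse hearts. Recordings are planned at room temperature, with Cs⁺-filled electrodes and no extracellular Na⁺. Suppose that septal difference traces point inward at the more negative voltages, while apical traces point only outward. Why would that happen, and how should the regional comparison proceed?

The outward signal is Cs⁺ from the electrode moving through cardiac Na⁺ channels. Because TTX abolishes it together with Ca²⁺ influx, each difference trace contains both. The apex has less Ca²⁺ current than the septum, and the efflux covers all of it. With impermeant N-methyl-D-glucamine (NMDG⁺) inside, apical cells show inward current.

Outward-only traces will therefore never be scored as zero Ca²⁺ current. Both regions will be recorded afresh with electrodes containing 150 mM NMDG⁺, 4 mM Mg-ATP and 5 mM EGTA (pH 7.3, HCl/Tris base). Their common bath will be NMDG⁺-based, with 2 mM CaCl₂ and no Na⁺, K⁺ or Cs⁺. Steps from −100 mV will cover −90 to −25 mV, and responses in 10 µM TTX will be subtracted from untreated responses.

The change between electrode solutions may not measure exactly what Cs⁺ concealed, since the new one also lacks components such as glutamate and tetraethylammonium. The reported outcome will be the apex-to-septum difference in current per unit capacitance, using NMDG⁺ cells alone.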